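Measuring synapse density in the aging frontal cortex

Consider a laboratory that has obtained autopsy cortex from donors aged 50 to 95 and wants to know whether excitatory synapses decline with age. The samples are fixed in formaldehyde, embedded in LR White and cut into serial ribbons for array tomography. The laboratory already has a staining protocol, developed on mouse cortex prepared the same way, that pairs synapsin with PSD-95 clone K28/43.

Start with clone K28/77 instead, and test it beside K28/74 and K28/37 on the autopsy blocks themselves. K28/43 gives almost no specific signal in such material, even when processing matches that of the mouse tissue, so its counts would mimic massive synapse loss. The protein remains, and these siblings from the same immunization still detect it.

Titrate each clone on serial 70 nm sections from several donors, co-labeling with synapsin and an independent PSD-95 antibody. Genuine puncta usually cross at least two sections, adjoin presynaptic labeling, and avoid nuclei and inhibitory synapses. Exclude lipofuscin, which is abundant in aged brain. Define synapses with the reference marker, then choose on both sensitivity (synapses detected per unit volume) and specificity (synapses detected divided by all the candidate's puncta). Use the winner at every age, and reproduce any decline with a second clone.

The evidence for autopsy tissue is limited and qualitative, which makes this local check essential. It supplies no correction factor for K28/43 counts and no assurance that working clones detect every synapse.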